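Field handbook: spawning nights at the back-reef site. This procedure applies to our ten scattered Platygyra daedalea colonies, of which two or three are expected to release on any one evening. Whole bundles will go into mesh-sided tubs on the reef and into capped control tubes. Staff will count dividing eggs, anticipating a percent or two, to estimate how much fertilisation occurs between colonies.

Whole bundles bring the donor's sperm into every tub. This species can self in mesh while capped controls stay blank, for reasons not yet clear, so selfing could supply our entire count.

1. Separate eggs by donor, and biopsy donors and gravid neighbours, so that possible parents are represented.
2. Count at three and six hours, because selfing can show late. Continue even when controls are blank.
3. Isolate embryos at about four cells, including latecomers, and rear for at least 36 hours to obtain larvae for sequencing.
4. Genotype larvae and adults at about 650 filtered SNPs. This is the essential step, as counts cannot identify fathers.
5. Run CERVUS (95% confidence) and COLONY, allowing selfing and listing mothers as candidate fathers, so that selfed larvae can be recognised.
6. Multiply total fertilisation by the outcrossed fraction. Record numbers of larvae and mothers, since only sequenced survivors contribute.
7. If genotypes are unavailable, log total fertilisation as an upper limit on outcrossing, with a note that it could all be selfing.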